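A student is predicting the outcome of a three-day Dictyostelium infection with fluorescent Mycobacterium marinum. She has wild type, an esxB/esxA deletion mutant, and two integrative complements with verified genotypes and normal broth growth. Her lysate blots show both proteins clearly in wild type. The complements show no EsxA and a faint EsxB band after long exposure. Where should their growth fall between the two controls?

Keep both clones on their genotypes and provisionally place them near wild type. The reason follows from how each signal arises.

Let x be a clone's EsxA level relative to wild type, and let d be the blot's detection limit. The wild-type band establishes d < 1, while an empty lane establishes x < d.

Now let g be the level sufficient for nearly normal intracellular growth. The blot never measures g. Whenever g ≤ x < d, a clone grows normally without a band. Because g appears to be very small, treating x as zero can underestimate growth by almost the whole gap between the controls. Faint EsxB, which is coexpressed with EsxA, also suggests that x exceeds zero.

To locate each clone, take fluorescence fold change F at a preset time, subtract the mutant baseline, and divide by the gap:

R = (F_complement − F_mutant)/(F_wild type − F_mutant).

Expect R near one. The evidence is sparse and g is unknown, so confirm this in at least three independent infections with similar starting loads.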